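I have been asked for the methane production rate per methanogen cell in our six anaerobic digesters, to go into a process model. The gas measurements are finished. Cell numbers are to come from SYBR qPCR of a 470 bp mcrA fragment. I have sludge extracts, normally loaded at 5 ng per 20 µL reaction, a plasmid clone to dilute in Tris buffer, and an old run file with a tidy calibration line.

Put about 0.05 ng/µL of non-target DNA in the entire master mix, and confirm that standards and sludge amplify alike before dividing gas by cells. With a product this long, nearly DNA-free standards can amplify poorly and cross the threshold late. Sludge would then read too high, perhaps severalfold, and my per-cell rates would be too low by the same factor. A tidy calibration line cannot exclude that.

Here is my plan.

1. I will linearize the clone, since circular standards can add their own bias, and check that my carrier, pUC19, has no primer binding sites.
2. Each 20 µL well gets 10 µL of 2x mix, our optimized primers, 1 µL of 1 ng/µL carrier, template and water. Blanks get the same mix. Supplementing only the standard diluent would leave any weak extract mismatched.
3. I will first try 0, 0.025, 0.05 and 0.1 ng/µL on a high standard, a low standard and typical extracts. Higher doses can distort baselines and give apparent efficiencies above 100%.
4. I will export ROX-normalized fluorescence without baseline subtraction, let LinRegPCR estimate each baseline, and fit log10 fluorescence against cycle over four to six exponential cycles. Percent efficiency is 100 × (10^slope − 1). I want the lowest dose at which standards and sludge agree, within 70–110%.
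5. I will recompute copies at thresholds spanning a tenfold range. Drift would suggest a remaining mismatch.
6. Blanks must stay negative and melt peaks unchanged. I will test inhibition separately and, if I can get it, measure known genomic DNA at high and low concentrations.

The support for this comes from one laboratory, the mechanism is unproven, and not every master mix responds, so my zero-carrier wells will show whether it matters here. Only then will I convert copies to cells and calculate rates.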